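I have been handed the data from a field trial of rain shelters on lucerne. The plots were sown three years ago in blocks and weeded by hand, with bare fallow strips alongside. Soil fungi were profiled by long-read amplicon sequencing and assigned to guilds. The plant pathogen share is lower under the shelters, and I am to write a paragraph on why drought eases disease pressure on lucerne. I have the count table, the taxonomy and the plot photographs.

Before I explain anything, I need to know whose pathogens these are. The label only says that a genus typically attacks some plant, and longer reads do not change that. Three-year-old plots could carry plenty of moss, which hand weeding leaves behind. If the shelters dried it out, a single moss parasite could pull the whole total down. Finding that fungus absent from the fallow would settle nothing, since bare strips also differ in shade and moisture.

So my order of work is as follows.

1. I will score moss, liverwort and weed cover from the photographs, including the fallow.
2. I will split the guild into variants and genera. Each taxon's contribution is its open-minus-sheltered difference in mean relative abundance, divided by that difference for the whole guild. I will also test each genus with a negative binomial model, allowing for block and read depth and correcting for the false discovery rate.
3. I will verify the leading identifications and read up on their hosts, sorting them into plausible lucerne pathogens, generalists and specialists on other plants.
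4. I will refit abundance and diversity without the dominant taxon, then without any specialists on other hosts, and report the effect sizes beside the originals. Diversity needs this too, because evenness rises when a dominant fungus declines.
5. I will write about what remains. An effect that vanishes was that taxon's response, and if its host is moss, I have no clear evidence about pressure on lucerne. An effect carried by lucerne pathogens deserves a mechanistic test, even if one of them dominates.
6. I will ask for moss and lucerne tissues to be sequenced separately, and see whether the taxon tracks moss cover.

Steps 3 and 4 will decide my paragraph. The evidence for moss parasites causing such patterns is slim, so I must let this table speak for itself.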